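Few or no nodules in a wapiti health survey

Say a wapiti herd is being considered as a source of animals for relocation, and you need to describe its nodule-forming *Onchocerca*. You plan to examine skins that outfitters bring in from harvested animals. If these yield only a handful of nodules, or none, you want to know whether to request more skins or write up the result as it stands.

Possible cause: The nodules stayed with the meat. In wild red deer, skinning carries *O. jakutensis* nodules off on the hide and leaves those of *O. flexuosa* on the carcass, mainly over the back muscles. That rests on what has been seen at skinning, with no comparative counts. Whether wapiti behave alike is unsettled, so assume you need the carcass. Extra skins would not sample it.

Fix: Attend the skinning of each animal. Search the flesh side of the hide over the lower back and thighs, followed by the exposed fascia from shoulder blades to sacrum and on the thighs. Count the two sets of nodules separately. Release the worms by subtilisin digestion, fix them in 70% ethanol, and identify them by microscopy and nd5 sequencing.

Skins may suffice locally if, over several fresh animals, they reveal the same infections as the carcasses. Finding nothing on either surface means you need more animals.

Action: Hold the write-up, ask the outfitters for access at skinning, and describe the herd's parasites from both surfaces.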